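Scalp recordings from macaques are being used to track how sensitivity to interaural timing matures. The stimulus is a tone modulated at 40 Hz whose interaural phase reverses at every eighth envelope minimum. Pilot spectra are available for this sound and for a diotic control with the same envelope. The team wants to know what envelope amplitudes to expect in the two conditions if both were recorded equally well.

Each reversal evokes a nonsinusoidal waveform. Repeating five times per second, it produces harmonics at multiples of 5 Hz, including 40 Hz. That harmonic, of amplitude H, adds to the envelope response A at relative phase φ, giving sqrt(A² + H² + 2AH cos φ), or roughly A + H cos φ for small H. Equally good recordings can therefore differ. In humans, expect a modest increase, despite suppression after isolated phase changes. The bias vanishes as H fades, so modulate near 80 Hz. This explanation rests on limited human evidence, so check that your macaques then lack switching peaks at 75 and 85 Hz.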